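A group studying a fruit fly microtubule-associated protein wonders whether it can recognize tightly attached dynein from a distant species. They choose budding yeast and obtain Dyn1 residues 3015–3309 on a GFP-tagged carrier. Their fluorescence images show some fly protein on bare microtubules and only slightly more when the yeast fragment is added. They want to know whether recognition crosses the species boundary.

**1. The usual approach is to add the available fragment and read poor recruitment as poor recognition. Why does that fail?**

The fragment may present the wrong conformation. Dynein's stalk helices control its microtubule-binding domain through their alignment, or register. On a seryl-tRNA synthetase (SRS) carrier, 3015–3309 behaves as the weak 89:82 register, although it is only four residues longer than the 85:82 version. It occupies fewer lattice sites and can recruit less partner per bound molecule. A construct problem could therefore look like a species difference.

**2. What should the group make, and how should they check it?**

They should insert Dyn1 3097–3220 into the established mouse SRS fusion vector, flanked directly by 23 residues of SRS's outgoing helix and 29 of its return helix. Flexible linkers must be omitted, but the SalI and HindIII sites and N-terminal GFP can stay. They should express at 16 °C and purify at pH 8.0.

With polymerized tubulin T in excess, they should fit fraction bound = Bmax × T/(Kd + T), expecting approximately 1 µM. The original fusion serves as a weaker comparison.

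A partner that touches the stalk requires 3019–3309 instead, with K3077C and A3250C joined by a disulfide and kept under non-reducing conditions.

**3. How can they establish recognition of the strong state?**

First they must address direct microtubule binding. If it depends on tubulin tails, they can apply fresh subtilisin (1–2 mg/ml, 60–75 minutes, 37 °C) and verify that it disappears. Dynein binding survives this treatment.

Next they should titrate each fusion against constant fly protein and plot recruitment against bound fusion, using kinesin on SRS to exclude carrier binding. Affinity is only indirect evidence of the graft's conformation, so the last step compares whole motor domain without nucleotide and with ATP plus vanadate.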